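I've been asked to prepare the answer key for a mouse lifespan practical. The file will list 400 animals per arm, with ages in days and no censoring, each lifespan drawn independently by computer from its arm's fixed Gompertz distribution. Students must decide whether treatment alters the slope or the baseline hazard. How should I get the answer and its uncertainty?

One dataset and a two-way classification give me pause, because internal errors leave out anything that changes only between runs. With living mice, a highly significant split between slope and baseline can shift in the next cohort, probably in part because husbandry and population mixture alter when deaths occur.

But that needs variation beyond the model's sampling error. Here the generator is the model, and its parameters never move. A rerun would differ only by chance, which ordinary intervals already cover, including the trade-off between the two estimates.

I'll fit one Gompertz model with treatment terms on both parameters, report both effects with 95% intervals, and write the key from that fit.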